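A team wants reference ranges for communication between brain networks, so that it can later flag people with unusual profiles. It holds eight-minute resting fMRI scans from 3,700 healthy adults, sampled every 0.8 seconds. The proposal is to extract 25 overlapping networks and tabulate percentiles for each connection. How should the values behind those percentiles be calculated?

Write a person's data as Y = PA + E, where P holds maps, A holds time courses and E is noise. Suppose one network contains distinct signals a₁ and a₂. A single mode returns approximately u = w₁a₁ + w₂a₂, with weights that vary by person.

If two other networks both follow a₁, controlling for u leaves some a₁ in each. They acquire a partial correlation that depends on the weights, so the percentiles would partly describe mixing errors.

The remedy is to model the parts too. Stochastic PROFUMO (sPROFUMO) at 100–150 modes adds overlapping subcomponents while retaining broad networks. This probably explains its sparser, far more consistent connectivity in large cohorts, even with short scans.

1. Fit 25, 100 and 150 modes, with uniform smoothness near 5 mm FWHM and no subject-level SVD reduction.
2. Flag subject-to-group map correlations under 0.1 as possible noise, and over 0.99 as possible reversion to the prior.
3. Since separation requires surviving modes, count the non-empty, non-artefactual ones in group and subject maps. Classic PROFUMO can keep just 40 or so, and switching versions may not suffice.
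4. Pair maps one to one with the 25-mode reference. Keep matched primary modes, unmatched secondary modes and all connecting edges.
5. Estimate partial correlations with Tikhonov regularisation, initially 0.01. Take z = atanh(r), and measure consistency by correlating people's upper triangles.
6. Probe mixing by weighting data with a coarse map, reducing to five components through subject then group PCA, and applying temporal ICA after concatenation. Expect most components to match the larger fit best, though it has more candidates.
7. Repeat with the other coarse time courses regressed out. A reversed preference suggests that secondary modes capture shared activity.
8. Choose the fit by cross-validated prediction of a trait unused in the norms, then tabulate percentiles.

The group prior could narrow these ranges by an unknown amount. Re-estimate time courses by regression without it, and check that split-half connectivity identifies individuals. The trend is unestablished beyond 150 modes, in small samples, and for spatial ICA or hard parcellations.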